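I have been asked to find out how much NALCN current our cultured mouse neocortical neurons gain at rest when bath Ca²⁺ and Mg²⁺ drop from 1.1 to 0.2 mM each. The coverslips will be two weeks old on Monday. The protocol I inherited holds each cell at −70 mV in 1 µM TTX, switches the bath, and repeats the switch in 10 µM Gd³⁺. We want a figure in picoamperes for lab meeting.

I must take the estimate from −100 mV and scale it back to rest. Low divalents can also recruit a voltage-dependent outward current that Gd³⁺ blocks. At −70 mV it may cancel much of NALCN's inward current however many cells I patch, whereas at −100 mV it appears minimal.

In all four baths, I'll add 50 ms steps from −100 to −50 mV, 10 mV apart, with leak subtraction off, and average the last 5 ms. For each cell, D(V) = [I(low) − I(normal)] − [I(low, Gd) − I(normal, Gd)]. Since NALCN reverses near 0 mV, my resting estimate is 0.7 × D(−100).

D(V)/V should level off at the most negative steps. Otherwise I'll try going lower and call the answer unresolved.

My slide will show both the scaled value and the measured D(−70). The scaled value is rough and is no upper bound. Other Gd³⁺-sensitive currents could inflate it, but NALCN in cell lines can lose conductance with hyperpolarization, which would make it too low. I'll look for inward current decaying during the steps as a warning.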